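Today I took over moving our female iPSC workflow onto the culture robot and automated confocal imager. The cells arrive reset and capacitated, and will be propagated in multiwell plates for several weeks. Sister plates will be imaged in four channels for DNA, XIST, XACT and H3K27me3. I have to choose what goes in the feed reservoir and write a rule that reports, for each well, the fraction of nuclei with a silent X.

The reservoir comes first, because no classifier can rescue a deteriorated culture. Carrying Wnt inhibition forward with XAF (XAV939, Activin A and FGF2) is tempting, yet XIST can disappear in it over some seven weeks. It lasts longer in E8, so I will bank the incoming cells and load E8.

Counting XACT spots would be easiest to program, but it would condemn good nuclei, since a newly inactive X can go on expressing XACT. My rule will therefore have three outcomes. Overlapping XIST and H3K27me3 domains mean inactive, whatever the spot count. Absence of both, with two XACT foci, means inactivation has eroded. Everything else goes to manual review. I will divide each count by all scorable nuclei in the well.

I will schedule imaging at loading, around day 21 and at collection. Runs should be short, because E8 only postpones erosion, and a continuing rise will trigger a fresh thaw. The medium advice has little replication behind it, so my first plate will carry both media, seeded from one batch.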